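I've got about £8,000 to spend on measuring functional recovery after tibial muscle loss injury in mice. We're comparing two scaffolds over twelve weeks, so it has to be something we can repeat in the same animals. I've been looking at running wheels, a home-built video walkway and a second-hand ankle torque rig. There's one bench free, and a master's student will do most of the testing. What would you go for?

I'd buy the torque rig, provided it works and comes complete. Assuming your injury is in tibialis anterior, dorsiflexion torque measures the lost strength directly, is repeatable, and fits on one bench. Mice compensate well enough that gait may not separate two scaffolds, and wheels mostly measure motivation while adding exercise as a second treatment.

Before paying, see it calibrated with known weights and check that it includes a mouse-range motor or transducer, footplate, knee clamp, stimulator, acquisition hardware and transferable software. Keep about £1,500 for electrodes, warming and repairs, and confirm you have access to isoflurane and licence cover for repeated anaesthesia.

I'd start with this protocol:

- Keep the mouse at 37°C under 1.5 to 2% isoflurane, with the knee fixed and ankle at 90 degrees.
- Place fine needle electrodes over the common peroneal nerve and raise the current until twitch torque plateaus. If torque then falls, you are probably recruiting the calf.
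- Use 0.1 to 0.2 ms pulses in 300 ms trains, from 10 to 200 Hz, resting a minute between trains.
- Test before injury and at 4, 8 and 12 weeks, allowing about 20 minutes per mouse. Make peak tetanic torque your primary outcome, both absolute and per body mass.

Electrode placement is the main skill, so have the student practise until repeat measurements on different days agree within about 10%, then test blind. Include an unrepaired injury group, and budget for roughly 10 to 12 mice per group until pilot variability gives you a proper estimate.

Extensor digitorum longus can hypertrophy and mask the deficit, so finish with in situ force from tibialis anterior alone, plus histology.

If the rig fails inspection, try borrowing time on one. Otherwise, build the walkway for a few hundred pounds, compare ankle movement at matched speeds, and arrange terminal force measurements with a collaborator.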